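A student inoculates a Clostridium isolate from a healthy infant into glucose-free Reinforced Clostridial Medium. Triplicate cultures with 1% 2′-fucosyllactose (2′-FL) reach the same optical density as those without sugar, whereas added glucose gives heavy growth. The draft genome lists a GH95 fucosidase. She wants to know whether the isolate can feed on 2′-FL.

**Do these curves establish a negative?**

No. This broth can conceal 2′-FL use, and growth on glucose does not test the extra machinery required. Evidence for concealment covers only one species, so she must check hers.

**What should she run?**

She should compare it with yeast-Casitone medium over 48 hours, repeating her controls and measuring leftover 2′-FL against uninoculated broth. Disappearance plus extra growth or fermentation in either identifies a user.

**Would the gene justify further media?**

It would mainly if she finds a secretion signal peptide or a fucosyllactose transporter, so she should look for both first.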